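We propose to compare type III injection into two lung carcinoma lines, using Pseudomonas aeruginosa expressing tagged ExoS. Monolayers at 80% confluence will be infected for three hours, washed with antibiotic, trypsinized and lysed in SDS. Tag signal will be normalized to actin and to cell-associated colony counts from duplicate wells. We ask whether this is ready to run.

Not everything that resists a digest is the thing you are after, and this proposal defines its target by resistance alone. When other material survives too, it joins the total, and can vary between samples in a biologically convincing way. Antibody blots for DNA:RNA hybrids suffer from this: double-stranded RNA outlasts the routine RNase treatment, binds the antibody, and can even rise in the expected mutants.

Here, trypsin cannot reach ExoS held in, or secreted by, bacteria that have entered the cells. Whichever line takes up more may therefore look like the better target for surface injection. Colony counts won't expose this, since they pool attached and internal bacteria.

Although Pseudomonas is mainly extracellular, equally binding lines can differ severalfold in uptake, and the band can track that difference. The evidence is correlative, so please measure it in your pair. Add chamber slides matched for medium, dose and duration, plus an earlier time before rounding. Stain surface bacteria before permeabilizing, then all bacteria in a second colour, and score about 150 cells per condition across independent experiments. Compare the between-line band ratio with the internal and external ratios, and claim a difference in injection only if uptake is negligible or similar.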